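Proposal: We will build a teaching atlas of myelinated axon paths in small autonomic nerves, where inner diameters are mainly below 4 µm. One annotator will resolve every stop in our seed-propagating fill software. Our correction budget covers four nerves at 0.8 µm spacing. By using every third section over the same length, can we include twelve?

Review: Disagreement between annotators is not a concern, since one person handles every nerve.

The expansion rests on treating effort as proportional to frame count, although each frame depends on its predecessor. Spreading dependent observations apart makes every connection more fragile.

Here the connections are seeds crossing 2.4 µm, probably missing whenever a fine axon shifts slightly or changes outline. You would promise more specimens while making each more expensive to correct.

In axons of this size, tripling the spacing more than triples failures per step, leaving about 45% more corrections per nerve. Twelve nerves would thus need over four times your budget, which would cover fewer than three. The multiplier is provisional, so measure your own stop rate on a short, representative stretch, and budget axons × images × the rate at that spacing. For now, commit to four nerves and trace every section.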